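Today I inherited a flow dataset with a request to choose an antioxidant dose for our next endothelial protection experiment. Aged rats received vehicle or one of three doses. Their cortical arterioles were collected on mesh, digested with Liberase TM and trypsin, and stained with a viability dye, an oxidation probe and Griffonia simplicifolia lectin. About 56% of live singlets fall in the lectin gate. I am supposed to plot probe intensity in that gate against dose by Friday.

Before fitting anything, I need to know whose oxidation I would be plotting. With rat arterioles and these enzymes, the lectin tends to stain vascular smooth muscle and pass over CD31-positive cells, whatever its reputation in mouse brain. A gate holding 56% fits muscle well. I could end up choosing an endothelial dose from the response of another cell type.

I will label the existing curve as presumptive smooth muscle. Inverting the gate will not rescue it, because the negative cells can include myeloid cells alongside endothelium.

Support for this binding pattern is thin and experience elsewhere is mixed, so I need a fresh digest from our aged animals. I will stain it with lectin, anti-CD31 and anti-CD11b in separate channels clear of the probe. Separate lectin and CD31 populations would support my reading, whereas heavy overlap would mean lectin alone cannot identify the cells. I will also test sorted lectin-positive cells for Acta2 and Myh11 enrichment.

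The dose recommendation must wait for probe measurements in live, single, CD31-positive, CD11b-negative cells.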